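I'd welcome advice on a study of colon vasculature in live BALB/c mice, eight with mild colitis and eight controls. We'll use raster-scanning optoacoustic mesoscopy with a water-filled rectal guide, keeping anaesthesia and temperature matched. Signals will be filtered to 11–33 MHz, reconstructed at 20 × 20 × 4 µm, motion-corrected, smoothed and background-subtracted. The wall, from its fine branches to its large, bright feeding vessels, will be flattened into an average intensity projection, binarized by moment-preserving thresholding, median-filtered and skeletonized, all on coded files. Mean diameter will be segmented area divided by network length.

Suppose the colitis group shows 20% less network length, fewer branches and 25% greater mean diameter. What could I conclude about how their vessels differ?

The comparison assumes that a given vessel is equally likely to be segmented in both groups. Moment-preserving thresholding, however, derives its cutoff from each image's histogram, which is strongly influenced by the bright feeding vessels. If inflammation fills these with more blood, the cutoff rises and unchanged faint branches fall below it. Median filtering removes the remaining fragments. Coding the files cannot cancel this error, because it follows the disease.

A swollen wall could add to it by attenuating deeper signals and diluting thin vessels in the average projection. The 11–33 MHz band already weakens the finest vessels, so many probably lie near the cutoff, and losing a fifth of the length is plausible.

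The three findings are also linked. Dropping fine branches reduces length and branch count while raising area divided by length, even if no vessel widens. Here, 0.80 × 1.25 = 1.00, so segmented area is unchanged. If the lost branches were roughly half the mean width, they would represent 10% of the area, and only about 11% real or apparent widening of the remainder would restore it.

The supported conclusion is that the detected network is shorter and weighted towards wider vessels. Hyperaemia with fine-branch dropout during segmentation is a likelier explanation in mild colitis than true vessel loss, and 25% dilation is not established. Distinguishing them requires comparing thresholds and raw intensities between groups, reanalysing with common absolute thresholds and a local method, inspecting higher frequencies if recorded, and measuring comparable feeding vessels directly from unthresholded profiles.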